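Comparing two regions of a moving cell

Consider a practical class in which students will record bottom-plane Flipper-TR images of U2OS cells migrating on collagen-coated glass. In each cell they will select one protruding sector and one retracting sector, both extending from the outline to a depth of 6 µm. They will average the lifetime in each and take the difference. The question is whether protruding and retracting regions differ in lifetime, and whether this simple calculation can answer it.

The calculation is suitable as it stands. Trouble arises with a different comparison, in which an edge is set against the cell centre. Cells on glass have a rim of raised lifetime 1–2 µm wide, and in U2OS it is present at retracting edges as well as protruding ones. An edge-minus-centre value includes the rim on only one side of the subtraction, so it can be positive without any protrusion.

Here, both sectors begin at the outline, reach the same depth and belong to the same cell. Both therefore include the rim, and a feature common to the two does not create a difference between them. This holds whether the rim comes from membrane curving up through the optical slice, as is probable, or from a local change in packing or tension. There is no need to subtract a map from arrested cells or to trim the sectors.

For each cell, calculate the protruding mean minus the retracting mean from the raw lifetimes. Summarize these paired values across cells, with a confidence interval, and report the result as the lifetime difference between the two regions.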